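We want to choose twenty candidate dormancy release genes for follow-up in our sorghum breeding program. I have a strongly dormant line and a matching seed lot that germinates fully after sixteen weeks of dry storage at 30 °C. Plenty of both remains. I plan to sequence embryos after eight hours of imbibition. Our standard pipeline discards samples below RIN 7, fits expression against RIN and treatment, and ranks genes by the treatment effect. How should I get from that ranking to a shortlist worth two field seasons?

The shortlist depends most on changing how the pipeline handles RIN. Your storage treatment may itself lower RIN by about two units, despite full germination, and early imbibition is unlikely to close the gap. The filter could then discard every stored sample. If you relax the filter, RIN and treatment will carry almost the same information, so adjusting for one can hide the other.

1. Estimate stored RIN as dormant RIN minus 2, so that 8.5 predicts about 6.5. Run a pilot on both lots. This rule has support from only one red rice genotype and storage regime, and your own readings should replace it.
2. Have the sequencing center agree in advance to values near 6. Choose one library chemistry suited to partly degraded RNA and apply it to everything.
3. Add a second incubation for both lots, lasting several days at a temperature that prevents germination. The stored seeds will probably still score low, giving you low-RIN material in a different physiological state.
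4. Include both lots in every extraction batch. Retain consistently lower stored replicates when dormant controls are intact and germination is complete. Investigate if controls deteriorate, replicates disagree or scores land well below 6.
5. Compare lots within each incubation, leaving RIN out of the primary model. Before ranking, examine how many genes are expressed, which transcripts dominate and how samples cluster. Similar gene numbers and dominant transcripts, with strong divergence in only one low-RIN group, argue against degradation driving the result. If both low-RIN groups shift alike, damage and dormancy release remain unresolved.
6. Select candidates with the storage history in mind. Increased fermentation and respiratory transcripts may mark recovery from storage, so require independent evidence before giving them field space. Even reassuring overall checks cannot exclude bias in a particular transcript, so verify your twenty individually.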